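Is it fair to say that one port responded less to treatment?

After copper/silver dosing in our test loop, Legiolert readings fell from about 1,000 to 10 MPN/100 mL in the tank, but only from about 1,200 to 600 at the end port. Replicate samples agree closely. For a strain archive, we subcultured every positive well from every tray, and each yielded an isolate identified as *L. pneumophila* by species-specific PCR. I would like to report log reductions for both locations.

Yes, you can use the MPNs as they stand. A stubbornly high port can be misleading when wells have been scored by appearance alone, since other bacteria colonizing that port may give the same signal. Your archive work identified *L. pneumophila* in every counted well, at both locations and both times, so your counts are already confirmed.

Calculate the reduction in the usual way:

Log reduction = log10(MPN before / MPN after).

For the tank, log10(1,000/10) is 2.0, a 99% decrease. For the port, log10(1,200/600) is about 0.3, a 50% decrease. All four readings are within the tray's range, so none needs to be treated as a bound.

Use the log-transformed replicates to put a confidence interval on each reduction. MPN estimates are fairly imprecise, and the port's twofold drop may be indistinguishable from no change. State in your methods how the isolates were identified. You can then report that culturable *L. pneumophila* declined much less at the end port, and check whether the intended metal concentrations are reaching it.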